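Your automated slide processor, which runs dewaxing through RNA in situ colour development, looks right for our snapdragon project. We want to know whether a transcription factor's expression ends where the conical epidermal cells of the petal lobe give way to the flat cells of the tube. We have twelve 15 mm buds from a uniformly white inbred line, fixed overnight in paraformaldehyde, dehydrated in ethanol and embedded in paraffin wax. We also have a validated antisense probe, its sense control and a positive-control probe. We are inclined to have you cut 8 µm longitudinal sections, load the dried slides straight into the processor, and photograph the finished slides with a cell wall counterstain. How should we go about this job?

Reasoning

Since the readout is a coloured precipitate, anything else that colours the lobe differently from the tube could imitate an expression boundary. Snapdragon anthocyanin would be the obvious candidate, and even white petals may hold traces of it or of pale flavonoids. However, a trace too faint to see in a whole petal will hardly show in an 8 µm slice, and any background colour would also appear with the sense probe.

Could processing remove something we need to record first? If our landmark were a colour boundary, we would have to establish when that colour disappears. These petals are uniformly white, and the landmark is cell shape. Walls survive dewaxing and hybridization, so the counterstain will outline the very cells that carry the signal. A cone grazed at its edge can look flat, but its neighbours and the adjacent sections will reveal the true transition. Vacuolated tube cells might also stain weakly for lack of cytoplasm, which the positive-control probe will let us judge.

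We can go ahead as you propose with good confidence. We will cut 8 µm longitudinal sections, load the dried slides directly, run your three probes and photograph with the wall counterstain, scoring sections in which the epidermis runs continuously from tube to lobe.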